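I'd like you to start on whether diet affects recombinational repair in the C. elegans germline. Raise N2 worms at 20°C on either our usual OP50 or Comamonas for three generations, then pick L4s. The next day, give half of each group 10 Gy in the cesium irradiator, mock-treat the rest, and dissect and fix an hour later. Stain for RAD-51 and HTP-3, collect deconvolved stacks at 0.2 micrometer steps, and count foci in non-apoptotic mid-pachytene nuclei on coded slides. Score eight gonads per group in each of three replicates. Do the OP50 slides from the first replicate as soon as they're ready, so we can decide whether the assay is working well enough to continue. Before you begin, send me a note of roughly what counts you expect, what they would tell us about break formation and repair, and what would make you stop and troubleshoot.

I expect roughly three to six RAD-51 foci per mid-pachytene nucleus in mock-treated OP50 worms, reflecting programmed meiotic breaks. A dose of 10 Gy should add around twenty breaks to a replicated nucleus, not all of them visible within an hour, so I anticipate totals of ten to twenty-five. These estimates could be off twofold, and I have no confident prediction for Comamonas.

Crowding should be manageable at those counts in deconvolved stacks, and excluding apoptotic nuclei removes misleadingly bright ones. Comamonas speeds development, but picking L4s and scoring a defined meiotic stage should absorb most of that difference. Looking at OP50 first is also reasonable, since irradiated and mock slides remain coded for that comparison.

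My main concern is interpretation. A focus marks a break that has loaded RAD-51 and not yet lost it. More foci in mock worms could mean more breaks or slower repair. The same dose should cause about the same damage on either diet, so the increase at one hour mostly reports resection and RAD-51 loading. It says little about completion, and the diets could match at that point while clearing foci at quite different rates. I would need a later sample to see that.

I'll run the first replicate as specified and send you the OP50 counts. I'll stop if mock gonads lack the usual pachytene rise and fall, if their premitotic nuclei are full of foci, if irradiation fails to roughly double the counts, or if patchy HTP-3 suggests poor fixation or penetration. If the assay passes, I'll add irradiated and mock groups fixed at eight hours to the remaining replicates, as a first look at whether diet changes clearance.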